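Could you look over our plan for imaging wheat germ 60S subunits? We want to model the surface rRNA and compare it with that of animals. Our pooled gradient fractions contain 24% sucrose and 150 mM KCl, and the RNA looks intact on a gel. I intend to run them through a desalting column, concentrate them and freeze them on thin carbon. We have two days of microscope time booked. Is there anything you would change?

The desalting column stands out, because it would leave free subunits with no sucrose. You would gain contrast, but risk aggregation and disorder in the very rRNA you want to compare. Such damage can coexist with a 2 Å core on continuous carbon, so you might mistake it for a feature of plants.

Skip the column, and keep about 12% sucrose in the concentrator and 1.2% on the grid. These figures come from limited experience with human 60S, and the mechanism is unknown, so check them for wheat before your session.

1. Add five volumes of diluent to your pool, once, aiming for 12% sucrose and 100 mM KCl. Each diluent concentration is (6 × target − pool)/5, which for you means 9.6% sucrose and 90 mM KCl. Make it in 20 mM HEPES pH 7.5, 2 mM MgCl₂ and 2 mM DTT.
2. Spin in an ultrafiltration unit until the subunits are near 2 µM. Do not top up with sucrose-free buffer. You can snap-freeze aliquots here.
3. When ready to plunge, mix one part stock with nine parts 20 mM HEPES pH 7.5, 100 mM KCl, 1.5 mM MgCl₂, 0.5 mM spermidine, 0.04 mM spermine and 1 mM DTT. You will have 200 nM subunits in 1.2% sucrose. If you need a different particle density, correct the sucrose separately.
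4. Give 4 µL a 40-second wait on glow-discharged thin carbon at 4 °C before blotting and plunging.
5. Make grids with somewhat more and less sucrose too, and choose well-separated particles with usable contrast. Tomograms, if you can get them, will show ice thickness, particle depth and any gathering at hole edges.
6. Assess the outside of the map separately from its core. Weak stalks and expansion segments on a shared face suggest contact with an interface.

Before reporting any segment as more flexible in wheat, prepare another batch with more sucrose and compare maps from the same number of particles at about 6 Å. Recovery would point to an artefact. Even in a good sample, expect the L1 stalk and expansion segments to be blurrier than the core.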